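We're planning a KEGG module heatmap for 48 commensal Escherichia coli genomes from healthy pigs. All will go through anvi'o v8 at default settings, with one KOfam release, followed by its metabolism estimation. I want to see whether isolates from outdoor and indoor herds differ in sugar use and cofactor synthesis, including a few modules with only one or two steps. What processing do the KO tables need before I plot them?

They can go straight into the completeness calculation, because you are using anvi'o v8 with its defaults.

KO tables need cleaning when an annotator accepts unfiltered hits to KOfam profiles that have no bit score threshold. MicrobeAnnotator v2.05 does so, and a very weak match can then fill a short module. Anvi'o skips those profiles by default, so your tables will contain no such calls to remove.

It also already rescues near misses for profiles that have thresholds, assigning a KO to an unannotated protein when all qualifying hits agree. You have no second pass to add. Those calls are somewhat less well supported than standard ones, but rescue seldom raises completeness in Enterobacteriaceae such as your isolates.

If a herd difference ends up resting on one of the very short modules or on a rescued gene, give it the usual look at reference alignments, conserved domains and adjacent genes before writing it up. Run the pipeline as planned and plot the scores it produces.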